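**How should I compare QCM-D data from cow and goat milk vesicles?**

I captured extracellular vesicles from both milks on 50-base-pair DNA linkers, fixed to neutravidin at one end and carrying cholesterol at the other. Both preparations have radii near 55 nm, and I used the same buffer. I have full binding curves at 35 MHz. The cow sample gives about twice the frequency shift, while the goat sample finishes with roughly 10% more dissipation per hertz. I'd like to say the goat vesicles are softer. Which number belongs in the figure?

**Best answer**

Report the prefactor a in ΔD = a|Δf|^0.85. Your 10% difference is about what identical vesicles would give with that difference in binding.

Vesicles raised on linkers interact hydrodynamically even when far apart. Their |Δf| is proportional to coverage, but ΔD grows roughly as coverage^0.85, so dissipation per hertz drops about 10% whenever binding doubles. The customary linear extrapolation of ΔD/|Δf| to zero won't rescue you. The ratio has no reachable plateau, so the intercept depends on your window, and a whole-trace fit keeps most of the bias.

Here is the procedure:

1. Use the same overtone and frequency normalization for both milks. Zero Δf and ΔD just before the vesicles arrive, after the DNA is on, because any offset bends a power law.
2. Plot log ΔD against log |Δf|, from where both clearly exceed noise and drift until binding levels off. Bin along log |Δf| so the final points don't dominate.
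3. Fit each slope freely. You should see straight lines with β near 0.85.
4. Fix one β for both samples, using 0.85 unless they support another common value. Calculate a = exp[mean(ln ΔD − β ln |Δf|)].
5. Confirm that ΔD/|Δf|^β is flat against |Δf| and that a holds when you refit over the range both samples cover. If the slopes really differ, the prefactors can't be compared, so compare ΔD at equal |Δf|.
6. Give a with β, units and range. With ΔD in units of 10⁻⁶ and Δf in Hz, expect roughly 0.1–0.3.

This scaling is best supported near 35 MHz for radii of 25–100 nm, area coverages of about 0.03–0.5 and gaps above roughly 10 nm. If the goat vesicles still have a larger a, they dissipate more at equal frequency shift. Size, linker length and medium also affect a, so confirm that they match closely before calling it softness.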